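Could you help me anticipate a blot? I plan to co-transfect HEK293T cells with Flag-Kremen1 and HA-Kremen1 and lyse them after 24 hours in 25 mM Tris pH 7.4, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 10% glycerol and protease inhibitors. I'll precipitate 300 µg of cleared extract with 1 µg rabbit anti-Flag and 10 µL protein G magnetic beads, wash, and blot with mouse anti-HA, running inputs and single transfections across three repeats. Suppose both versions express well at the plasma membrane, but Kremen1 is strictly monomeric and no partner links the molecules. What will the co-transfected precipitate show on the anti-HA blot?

The co-transfected precipitate should show no specific HA-Kremen1 band. It should look like the precipitate from cells given HA-Kremen1 alone, either blank or with the same faint background on a long exposure, while both of those inputs show a clear HA signal.

The anti-Flag antibody will capture Flag-Kremen1, but with no self-association and no bridging partner, nothing holds HA-Kremen1 to it, so the HA version leaves with the unbound fraction and washes.

Could two unrelated molecules come down together simply because they share a scrap of membrane? That would require substantial membrane to survive lysis and clearing. At 1%, Triton X-100 is roughly fifty times its critical micelle concentration and, in a normal lysis volume, in ample excess over cellular lipid. A single-pass protein should therefore disperse into separate micelles, with large insoluble pieces removed by the spin. Direct sticking should also be slight with only 10 µL of magnetic beads in detergent and 150 mM salt, and it would appear in your HA-only lane too. Neither is likely to give a convincing band specific to co-transfection.

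Precipitating with a rabbit antibody and detecting with a mouse one also keeps heavy-chain signal near 50 kDa low. Reprobing for Flag should show good bait recovery in the Flag-only and co-transfected precipitates, with no accompanying enrichment of HA across your three repeats.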